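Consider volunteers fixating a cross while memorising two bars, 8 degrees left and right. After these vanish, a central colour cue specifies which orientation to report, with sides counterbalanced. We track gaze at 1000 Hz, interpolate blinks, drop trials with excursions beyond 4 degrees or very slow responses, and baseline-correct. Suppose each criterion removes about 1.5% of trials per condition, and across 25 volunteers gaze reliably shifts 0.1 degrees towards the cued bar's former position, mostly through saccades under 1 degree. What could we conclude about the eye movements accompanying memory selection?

I start with the scale of the effect: 0.1 degrees is just over 1% of the distance to the bar. That average could come from frequent tiny shifts or from rare full looks, so the saccade sizes and the exclusions both matter.

My main worry is that the 4 degree cutoff removes exactly the trials in which someone looks back to the remembered location. Could I have manufactured the predominance of small movements? The criterion removes only about 1.5% of trials, so full looks must be rare. Even if every slow-response trial concealed another, they would total only about 3%. In the extreme case where every excursion went 8 degrees towards the cued side and stayed there, those trials would add about 0.12 degrees to the mean. That is comparable to the observed shift, so I would state that my estimate applies to trials with maintained fixation. But some excursions will be unrelated lapses, and none can explain the bias in the roughly 97% of trials retained. Saccades of 1 to 4 degrees also survive the filter, yet those under 1 degree carry most of the effect.

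I also wonder whether so small a shift could be a tracking artefact. It is below typical absolute calibration accuracy, but I am comparing baseline-corrected positions across many trials. Drift, pupil changes and blink interpolation would have to reverse direction with the remembered side to imitate it. With a central cue, counterbalanced sides and identifiable saccades, that is unlikely.

I would conclude that selecting an item from memory is accompanied by a small, reliable gaze bias towards its former location, carried mainly by microsaccade-sized movements, with full looks back being rare while people are asked to fixate. This suggests that selection draws on remembered location and engages the oculomotor system, although it does not show that the movements are necessary for recall or improve it.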